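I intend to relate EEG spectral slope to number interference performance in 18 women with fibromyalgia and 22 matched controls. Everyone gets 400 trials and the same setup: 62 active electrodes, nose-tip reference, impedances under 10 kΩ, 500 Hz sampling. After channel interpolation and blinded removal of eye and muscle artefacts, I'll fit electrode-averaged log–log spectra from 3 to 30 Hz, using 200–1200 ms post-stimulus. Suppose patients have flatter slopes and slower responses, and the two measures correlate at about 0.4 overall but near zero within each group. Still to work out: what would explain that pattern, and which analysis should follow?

A pooled correlation combines covariation within groups with the separation between their means. If patients are both flatter in slope and slower, two clouds with no internal trend will still produce a sloping line when combined. With nearly equal groups, a separation of roughly 1.6 within-group standard deviations on each measure gives a correlation near 0.4. Smaller separations would suffice if a weak within-group association were also present.

Poorer electrode contact in patients could add noise and flatten their spectra. However, that noise would have to differ systematically between groups and approach the EEG's own power below 30 Hz. With active electrodes, impedances under 10 kΩ and an identical setup, this is unlikely. Residual muscle activity is somewhat more plausible in people with pain, but blinded cleaning and the 30 Hz ceiling limit it, and refitting at central electrodes provides a check.

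The window also contains evoked and response-related activity, which could differ with response speed. If response timing itself drove the slope strongly, though, slower individuals should differ within each group too, and they do not appear to. Task activity could still contribute to the group difference, which can be checked by subtracting the evoked response and separating oscillatory peaks from the fit. Neither step changes the logic of the pooled correlation.

The likeliest explanation is therefore that group membership accounts for the association. The next analysis should plot the groups separately and regress response time on slope plus group, then check a slope-by-group interaction, repeating this for the incongruent-minus-congruent cost if interference is the target. The slope coefficient should shrink towards zero. Its interval will be wide, roughly ±0.3 as a partial correlation, so a modest relationship remains possible. The data support two group differences, without evidence that slope predicts individual performance or mediates the slowing.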